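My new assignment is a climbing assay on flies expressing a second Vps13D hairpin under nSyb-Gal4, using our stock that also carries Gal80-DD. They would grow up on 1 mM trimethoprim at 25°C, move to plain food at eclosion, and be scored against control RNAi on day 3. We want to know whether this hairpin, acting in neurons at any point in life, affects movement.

Trimethoprim at 25°C only partly holds this driver back, so Vps13D knockdown starts during development. If I had to show that a defect began in adults, I would need the drug plus 18°C until eclosion, with early climbing and cellular checks. But my question covers any point in life. Damage done in a larva or pupa counts toward the answer, and poor climbing on day 3 would mean yes whenever it started. I'll keep the incubator at 25°C and run the comparison as written.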